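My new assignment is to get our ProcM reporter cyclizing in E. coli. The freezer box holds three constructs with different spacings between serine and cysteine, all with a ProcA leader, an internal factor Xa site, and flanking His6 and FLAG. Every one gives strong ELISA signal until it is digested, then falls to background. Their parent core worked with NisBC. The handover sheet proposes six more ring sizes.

All three failures share FLAG, and six more rings would share it too. I have to count that highly charged tag as substrate. ProcM may reject a FLAG-bearing core that NisBC accepts, even with the proper leader. I will put the more neutral HA into the parent design and assay both tag versions, with and without ProcM, using 100 times digested over mock-digested signal. Protection above background with HA alone would implicate FLAG. The swap is not established as a general cure, but it comes before any further ring redesign.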